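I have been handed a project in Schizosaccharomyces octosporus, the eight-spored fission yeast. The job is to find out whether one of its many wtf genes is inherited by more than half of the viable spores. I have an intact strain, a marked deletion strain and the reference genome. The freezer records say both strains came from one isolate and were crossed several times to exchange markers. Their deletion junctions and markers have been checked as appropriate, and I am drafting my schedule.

I should sequence the target's closest paralogs in both of these strains before I mate them. A shared isolate tells me where they started, but any of those crosses could have let gene conversion copy driver sequence into a relative. If that made a matching antidote, deletion spores would survive and I might dismiss a working driver.

I will rank the family by similarity to the predicted poison, putting close antidote-only copies first and retaining imperfect matches. With so many copies, long-read sequencing of each parent may be easiest. Otherwise I need unique flanking primers and complete Sanger coverage of the target locus and each candidate.

Then I will compare each allele with the reference, the other parent and the driver, watching for copied tracts, altered repeat numbers and changed C termini. A suspect means finding another verified stock or deleting it from both parents.

The direct evidence is thin and comes from S. pombe, so I cannot assume a frequency here. Crosses with and without any suspect will tell me whether it really suppresses.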